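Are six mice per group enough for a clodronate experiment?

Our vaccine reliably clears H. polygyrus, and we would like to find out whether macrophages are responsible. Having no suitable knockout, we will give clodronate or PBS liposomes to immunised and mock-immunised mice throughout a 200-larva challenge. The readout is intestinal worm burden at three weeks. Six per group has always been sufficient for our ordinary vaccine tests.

First run a small pilot to see whether depleted mice can reach three weeks at all. Include immunised, mock-immunised and uninfected animals, all on clodronate. The uninfected ones reveal harm from the treatment itself.

Mice with impaired monocytes or macrophages can bleed fatally as larvae leave the intestinal wall, about 7–9 days after dosing. In CCR2 knockouts, vaccination can prevent this, but with clodronate you could lose over half of even the immunised group. That estimate is poorly established, yet it would reduce six mice to about two.

Set culling criteria in advance, and watch for weight loss, pallor, hunching and bloody faeces from day 6 through day 10. If the pilot loses animals, schedule matched harvests on day 5 or 6 to count established larvae and verify intestinal depletion. Fewer larvae for everyone might save the late readout, but pilot that separately.

Base the late analysis on immunised mice with and without depletion, using mock-immunised PBS-liposome mice to verify infection. Report every death, and drop the interaction test if any group is badly reduced. A few worm-free survivors may not represent the animals you lost.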